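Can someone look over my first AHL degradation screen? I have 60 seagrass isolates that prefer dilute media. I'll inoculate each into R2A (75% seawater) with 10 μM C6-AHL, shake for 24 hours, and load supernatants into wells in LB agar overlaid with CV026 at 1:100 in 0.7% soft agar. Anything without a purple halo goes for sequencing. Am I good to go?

Not quite, because one liquid is serving as both growth medium and reaction mixture. A recipe chosen to please cells hasn't necessarily been chosen to preserve a substrate or suit a detector. If it fails at either, a screen for disappearance reports a success.

For you, that could mean sequencing all 60 isolates without learning which are degraders. Uninoculated seawater R2A can wipe out the CV026 halo from 10 μM C6-AHL within your incubation time. So can seawater casamino acids medium, and why remains unresolved. Marine broth can support the assay, but your isolates may not grow in it.

Grow them in R2A without AHL until turbid. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, remove all the medium, and rinse once with phosphate-buffered saline (PBS). Resuspend in 0.5 mL of PBS with 10 μM C6-AHL, shake overnight at 30°C, and plate as planned. Try AHL in cell-free PBS under those conditions before starting, then repeat that control in every run. Send an isolate for sequencing only when its halo is reduced or absent and the control is plainly purple.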